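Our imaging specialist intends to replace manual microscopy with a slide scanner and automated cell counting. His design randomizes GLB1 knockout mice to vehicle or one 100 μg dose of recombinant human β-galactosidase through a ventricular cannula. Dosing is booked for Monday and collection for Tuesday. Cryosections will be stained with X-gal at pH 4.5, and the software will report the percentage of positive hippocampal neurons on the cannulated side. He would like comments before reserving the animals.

Tuesday collection would be almost anyone's first choice, since cerebrospinal fluid is replaced quickly and cells in a dish take up enzyme within hours. Here it could return a neuronal count near zero despite successful delivery. At 3 and 24 hours, the stain sits around vessel-like structures and spares hippocampal neurons. Those neurons stain at 48 hours. Automated counting cannot recover color that is absent from the slide, so the main correction is to book Wednesday.

There are pictures behind that timing but no counts, and the neurons were identified by their look and location. Infusions also vary between mice. He should therefore run a small rehearsal:

1. Dose four to six knockouts exactly as planned for the cohort.
2. Collect half at 24 hours and half at 48 hours.
3. Cut frozen sections through the hippocampus on the cannulated side. Add wild-type sections to show that the stain works and untreated knockout sections to show background.
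4. Stain everything in a single batch at pH 4.5, with a neuronal marker.
5. Scan with identical settings, and check by eye that the objects counted are marker-positive cells rather than vessels.

If the wild-type sections are blue but the dosed brains have no color anywhere, he should examine the cannula and test the enzyme. If only vessels are blue on both days, his first move should be to try 72 to 96 hours, though it is unknown whether that will bring out neurons.

Mass spectrometry on Tuesday would be no substitute. It detects enzyme within a day in wild-type brain, but says nothing about when neurons will stain.

He should reserve the cohort once the rehearsal is read, keeping Tuesday if neurons are already positive at 24 hours and switching to Wednesday if they are positive only at 48.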